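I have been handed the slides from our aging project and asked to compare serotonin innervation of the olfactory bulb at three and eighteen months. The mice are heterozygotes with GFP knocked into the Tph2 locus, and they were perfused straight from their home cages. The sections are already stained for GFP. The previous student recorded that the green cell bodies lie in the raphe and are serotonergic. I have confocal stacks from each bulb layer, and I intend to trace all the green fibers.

A hasty total would confuse the amount of tissue imaged with the density of innervation, so I need length per volume, layer by layer.

Do I also need to establish the identity of each fiber? I would if the GFP came from a Cre-dependent virus injected into the raphe. Those vectors enter non-serotonergic neurons too and sometimes express without Cre, so a good cell body count still leaves the axons needing serotonin and transporter co-staining. These mice received no vector. Their GFP is driven by the endogenous gene for the enzyme that begins neuronal serotonin synthesis, so that source of stray axons is absent.

I will therefore trace all the GFP fibers as intended. I will code the files to hide age, apply the same tracing criteria throughout, and leave out the isolated autofluorescent granules common in old tissue. Then I will divide fiber length by sampled volume, obtain one value per layer for each mouse, and compare the two ages.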